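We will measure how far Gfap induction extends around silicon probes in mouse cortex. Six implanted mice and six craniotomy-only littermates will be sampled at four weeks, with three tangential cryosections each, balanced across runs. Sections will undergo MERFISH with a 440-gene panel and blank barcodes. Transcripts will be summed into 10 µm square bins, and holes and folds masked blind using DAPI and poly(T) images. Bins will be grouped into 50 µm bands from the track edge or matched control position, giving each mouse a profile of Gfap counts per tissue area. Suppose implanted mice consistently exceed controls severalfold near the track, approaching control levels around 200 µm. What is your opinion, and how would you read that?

My first question is whether Gfap transcripts have a similar chance of being counted near the track and far from it. Much of this RNA lies in astrocyte processes, so assigning it to segmented cell bodies could discard a share that changes as astrocytes enlarge. Here, transcripts are summed into spatial bins, which retains that material. The probe hole and folds could distort counts per area, but both are masked blind, and distance is measured from the track edge.

Optical crowding deserves more thought. Gfap can become very abundant in reactive astrocytes, and overlapping spots may fail to decode, a loss that blank barcodes would not fully reveal. However, that would mainly flatten the peak beside the track. It is unlikely to create a severalfold excess, and it should matter least in the outer bands, where the extent is judged. Tissue pulled away with the probe could likewise remove the innermost scar and shift the edge, but a thin adherent layer should matter little with 50 µm bands.

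Could something else produce the excess? Autofluorescent debris is unlikely to mimic the Gfap barcode consistently, and the blanks provide a check on false calls. Craniotomy-only littermates account for the surgical response, while balancing across runs guards against differences in detection. Tangential sections also keep comparisons at roughly the same cortical depth. More astrocytes and more RNA per astrocyte could both contribute, but the question of how far the elevation reaches does not require separating them.

None of these risks seems likely to overturn the result, so I would go ahead as planned. I would be fairly confident that, at four weeks, implantation raises Gfap transcript density above craniotomy alone, with the excess fading at roughly 200 µm from the track edge. That distance describes a gradual decline in Gfap RNA, resolved to about one band at best.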